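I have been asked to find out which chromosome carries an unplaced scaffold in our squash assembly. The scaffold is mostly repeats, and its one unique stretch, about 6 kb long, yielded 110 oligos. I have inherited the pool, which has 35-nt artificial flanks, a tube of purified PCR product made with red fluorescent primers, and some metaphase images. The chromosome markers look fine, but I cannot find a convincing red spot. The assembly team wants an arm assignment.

I should co-hybridize four dual-labelled secondary oligos with this probe before attempting any assignment. They will be the two flank sequences and their two reverse complements.

My instinct is to leave out the complements in case they soak up their partners. But my probe is a duplex, and each strand will land on the target with its own two flanks free. Two secondaries would average at most three dyes per strand, counting the primer, whereas four allow five. Pairing in the tube should not erase that advantage.

I will drop the 2 nt nearest the insert from each flank to leave dye room, order the four 33-mers with our red dye at both ends, and make a 10 µM premix. About 1 µL each of premix and probe goes into hybridization mix, totalling 18–20 µL. I will denature it all together and leave it on denatured slides overnight at 37°C before washing.

Support for this comes from little material, so I will photograph zero-, two- and four-secondary slides identically. Only a reproducible spot gets an arm assignment.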